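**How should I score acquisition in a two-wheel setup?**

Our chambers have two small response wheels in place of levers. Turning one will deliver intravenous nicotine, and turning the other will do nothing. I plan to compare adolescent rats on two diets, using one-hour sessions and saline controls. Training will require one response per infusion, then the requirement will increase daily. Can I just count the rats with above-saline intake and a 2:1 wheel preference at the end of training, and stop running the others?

That works if you only care who acquires early, or if all your failures take saline-level amounts. Otherwise, keep running the rats that take substantial nicotine and miss only the preference.

With levers and 23-hour sessions, some adolescent rats like that start discriminating during escalation, and counting them narrows a strain difference in acquisition. Possibly, responding indiscriminately earns enough drug while it is cheap, or the extra sessions may just offer more practice and chances to pass. The pattern isn't established for short sessions on wheels, so test whether it touches your diet comparison.

Decide beforehand what counts as substantial intake, starting from the upper 95% confidence limit of your saline mean and adjusting as your setup requires. Pick the escalation scoring window too. Call retained rats that reach 2:1 late acquirers, and keep their demand data.

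Now work out the diet gap in percentage acquiring with those rats scored as failures, and again as acquirers. Second chances can only raise a count, so don't favor the higher one. Put both in the paper, next to intake for every rat.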